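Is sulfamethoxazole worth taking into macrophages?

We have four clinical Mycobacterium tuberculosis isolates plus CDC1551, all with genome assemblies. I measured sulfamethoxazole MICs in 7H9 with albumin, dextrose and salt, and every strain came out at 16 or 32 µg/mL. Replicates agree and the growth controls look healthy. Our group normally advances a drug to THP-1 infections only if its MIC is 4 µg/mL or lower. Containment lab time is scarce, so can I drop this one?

Not yet. Your broth lacks vitamin B12, which the bacteria appear to obtain inside host cells, and CDC1551 has a defective MetH.

MetH is the B12-dependent methionine synthase. Without it, cells recycle methylfolate through the backup enzyme MetE, which B12 represses. With neither working, folate is thought to become trapped in its methylated form, and sulfonamide MICs can fall tenfold or much more. Your plates could not have shown this.

1. Search all five assemblies for metH truncations. Add a MetH-intact reference such as H37Rv, and a matched complemented strain if available.

2. Make 7H9 at 4.7 g/L with 5 g/L albumin, 2 g/L dextrose, 0.85 g/L NaCl, 0.2% glycerol and 0.05% tyloxapol.

3. Most importantly, run each strain three ways: unsupplemented, with 1 µM cyanocobalamin, and with cyanocobalamin plus 1 mM L-methionine. Protect the B12 from light and titrate it until the MIC levels off. Use CDC1551 to confirm that the effect appears in this base.

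4. Give every strain and medium drug-free wells. B12 alone can starve defective cells of methionine, and you cannot read an MIC if that control fails.

5. Dilute sulfamethoxazole twofold from 64 to about 0.03 µg/mL, add about 10,000 washed cells per well, and read with MTT after seven days at 37°C.

6. Divide the MIC without B12 by the MIC with it. Only defective strains should give a large ratio. If sensitization survives added methionine, simple starvation is unlikely to explain it.

7. Count colonies from treated and untreated macrophages at 0 and 72 hours, using both genotypes and ordinary 10% fetal bovine serum as a B12 source.

You need activity against intact strains before making claims about tuberculosis generally. The evidence spans few strains, the trapping is inferred from other bacteria, and none of this establishes clinical benefit.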